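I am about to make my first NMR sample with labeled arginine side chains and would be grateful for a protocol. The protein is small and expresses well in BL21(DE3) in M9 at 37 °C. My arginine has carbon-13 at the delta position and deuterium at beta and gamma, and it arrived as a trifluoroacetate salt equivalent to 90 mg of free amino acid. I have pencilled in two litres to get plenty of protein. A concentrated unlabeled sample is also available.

Cut the culture to one litre or less so that free arginine is at least 80 mg/L, about 0.45 mM. Two litres would give 45 mg/L at best. That satisfies a tally of cell and product arginine, but feedback inhibition does not make such a tally reliable, even in glucose and ammonium medium. Labeling follows an S-shaped dose curve, low until about 40 mg/L and above 85% at 80–120 mg/L. Doubling the volume would cost more in enrichment than the dilution suggests.

1. Bind the salt to a cation exchanger, wash, elute with dilute ammonia, and dry the free arginine.
2. Set the volume from what you recover. For example, 80 mg supports one litre economically, or 800 mL with a safer margin.
3. Supply the arginine at an OD600 near 0.6.
4. Start induction half an hour later, collect the cells after about three hours at 37 °C, and purify.
5. Acquire 1H–13C HSQC spectra of both samples.
6. Obtain s by averaging the labeled-to-unlabeled height ratios of the methyl peaks.
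7. Obtain R likewise for each arginine Cδ–Hδ peak, skipping any with a noisy reference. Look near 43.5 and 3.1 ppm, with your deuterated peaks about 0.2 ppm lower in carbon.
8. Take the mean of 0.011 × R/s as the labeled fraction. Deuteration sharpens lines, so this may read high.

Other groups have had mixed outcomes, which makes this check necessary for your protein. Should the value be low, or your growth conditions change, compare small cultures from 40 to 160 mg/L, fit a sigmoid, and use the first dose on its plateau. Spermidine or ornithine might help at low doses, but the evidence is too preliminary to stretch your label that way without testing.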